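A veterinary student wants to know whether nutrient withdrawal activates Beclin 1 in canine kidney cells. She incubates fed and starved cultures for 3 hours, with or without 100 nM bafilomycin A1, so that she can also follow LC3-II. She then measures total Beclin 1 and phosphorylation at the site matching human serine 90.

**1. Why is the usual shortcut of reusing the bafilomycin pair for signaling flawed?**

The drug can induce S90 phosphorylation without starvation, raising the reference and hiding part of the response.

**2. What should she calculate instead?**

She should normalize phosphorylation to total Beclin 1, then divide starved by fed using only drug-free cultures.

**3. The evidence comes from human cancer cells. How can she check hers?**

She should compare fed cultures with and without bafilomycin, then repeat with a 1-hour pretreatment of 5 mM N-acetylcysteine. A rise that the antioxidant prevents implicates reactive oxygen species.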